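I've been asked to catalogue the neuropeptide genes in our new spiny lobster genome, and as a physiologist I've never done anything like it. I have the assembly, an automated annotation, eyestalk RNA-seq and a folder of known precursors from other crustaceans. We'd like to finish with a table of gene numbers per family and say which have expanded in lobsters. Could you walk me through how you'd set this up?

I'd build the catalogue from your known precursors, because automated annotations often miss short neuropeptide genes.

1. Run BUSCO to check the assembly's completeness and duplication. Galaxy offers this and most of the larger tools without programming.
2. Align the eyestalk reads with HISAT2, and assemble them with Trinity to recover genes missing from the genome.
3. Search your precursors against the annotation with BLASTP, and against the genome and transcripts with TBLASTN. Start at an E-value of 0.001, relaxing to 10 for missing families.
4. Check candidates for a signal peptide with SignalP, then for cleavage sites and family motifs. Inspect their exons in IGV.
5. Count genomic loci, since one gene can yield several transcripts and peptides. Near-identical copies at half the usual genomic read depth are probably alleles, so ask the assembler for a coverage track.
6. Repeat the search in other decapod genomes, including another spiny lobster, and build IQ-TREE trees for apparent expansions. Counts from transcriptomes alone aren't a fair comparison.

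Tabulate complete, partial and uncertain genes separately, keeping good candidates without eyestalk expression. Practise on a simple family such as corazonin, and leave the CHH superfamily until last, as its similar tandem copies take the most care. In shrimp, integrated DNA viruses called nimaviruses can carry CHH-like genes, introns included, and inflate the count. Lobsters may or may not have these, so if near-identical copies in any of your genomes share their flanks at normal depth, search the whole shared region for viral genes and list virus-borne copies separately.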